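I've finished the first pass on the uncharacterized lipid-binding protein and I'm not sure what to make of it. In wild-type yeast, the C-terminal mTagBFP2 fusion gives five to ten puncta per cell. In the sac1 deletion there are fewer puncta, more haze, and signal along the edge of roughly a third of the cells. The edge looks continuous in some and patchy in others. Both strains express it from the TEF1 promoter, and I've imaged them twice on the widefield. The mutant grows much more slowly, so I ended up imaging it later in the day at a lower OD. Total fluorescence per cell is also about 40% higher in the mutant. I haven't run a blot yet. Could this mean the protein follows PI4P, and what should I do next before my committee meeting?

Yes, it could. Losing Sac1 raises PI4P in the ER and plasma membrane, which could draw your protein off the puncta. However, growth state and 40% more signal could also explain the haze and edge. The edge could also come from mTagBFP2, which can give spurious plasma membrane signal in yeast that varies between experiments.

Before the meeting, I would do these in order:

- Start an otherwise identical GFP fusion. Trust the edge only if it follows the deletion with GFP too.
- Image both strains at matched OD in log phase, with both tags and untagged controls, and compare cells of similar brightness on three separate days.
- Blot for abundance and free mTagBFP2.
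- Add red ER and plasma membrane markers separately, since patchy edges suggest cortical ER.
- Compare with a PI4P probe such as P4C, and check rescue by SAC1.

Present PI4P binding as a hypothesis, with the edge flagged as a possible tag artifact until GFP confirms it. Propose native expression and acute depletion in pik1 and stt4 temperature-sensitive strains as the stronger test, followed by liposome binding.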